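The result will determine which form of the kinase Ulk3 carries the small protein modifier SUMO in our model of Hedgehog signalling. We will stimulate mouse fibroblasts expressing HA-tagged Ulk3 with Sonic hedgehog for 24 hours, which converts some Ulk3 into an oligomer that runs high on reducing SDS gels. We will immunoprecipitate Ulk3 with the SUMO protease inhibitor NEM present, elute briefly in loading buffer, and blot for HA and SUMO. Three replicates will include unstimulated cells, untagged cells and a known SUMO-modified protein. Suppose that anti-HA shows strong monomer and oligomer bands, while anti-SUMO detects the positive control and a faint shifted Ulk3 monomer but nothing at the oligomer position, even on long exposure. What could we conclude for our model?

The faint shifted band supports SUMO modification of some Ulk3, provided it is absent from the untagged control. The harder question is what the blank oligomer position means. Large species can transfer poorly or stay on the beads, but the strong HA band shows that plenty reached the membrane. NEM may leave a little protease activity, yet the modified monomer survived in the same tube, so wholesale loss during preparation is unlikely.

We are also assuming that loading buffer unfolds both forms enough for the antibody to inspect them equally. The oligomer's survival on a reducing SDS gel gives us reason to doubt that. It is either covalently linked or held in a structure that resists denaturation, and in the latter case it may reach the membrane still tightly packed. An HA tag on a flexible end could remain exposed while SUMO is buried among the subunits. Strong HA staining would then tell us little about access to SUMO, and the positive control only shows that the antibody works on a different, presumably unfolded protein.

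Masking would not need to be complete. The monomer signal is already faint, so if it were three times our detection threshold, an equally modified oligomer with a fifth of its SUMO accessible would disappear. Longer exposure also raises background, and three replicates would reproduce the same masking. The blot could thus look identical whether SUMO is excluded from the oligomer or enclosed within it, although those imply very different models.

We can conclude that some Ulk3 migrating as a monomer carries SUMO, while the oligomer's status remains unresolved. We cannot tell whether masking occurs, but the risk is serious enough to keep a monomer-only assignment out of the model. To decide, we should isolate the oligomer, dissociate it with a stronger treatment such as formic acid, confirm its collapse by anti-HA, and probe for SUMO beside an equal amount of identically treated monomer, including its shifted form.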